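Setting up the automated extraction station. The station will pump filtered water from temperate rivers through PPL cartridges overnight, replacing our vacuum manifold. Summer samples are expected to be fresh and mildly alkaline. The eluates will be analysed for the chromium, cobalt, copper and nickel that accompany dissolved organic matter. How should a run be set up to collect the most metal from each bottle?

Most people would first rack the filtrates unaltered, hoping to spare the complexes. That gives about half the copper and nickel, a quarter of the cobalt and a small fraction of the chromium obtainable at pH 2. Using a pump does not change this chemistry.

1. Bring the 0.7 µm filtrates to pH 2 with trace-metal-grade HCl before racking them. This is the step that raises yield, and clean acid limits contamination.
2. Program a 500 mL load per 200 mg cartridge and an elution with about 1 mL of methanol. Fixed volumes keep runs comparable.
3. In the first run, include replicates of one typical water with and without acid, because each element responds to a different degree.
4. Send blanks at both pH values through the entire flow path and subtract them, since background chromium can be substantial.
5. Export results as "PPL-extractable, pH 2". Recovery is partial and does not demonstrate that the original complexes survived.
6. Reserve a separate, acid-free run for requests concerning acid-labile complexes, which acid would destroy. For routine river yield, save pH 2 as the default.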